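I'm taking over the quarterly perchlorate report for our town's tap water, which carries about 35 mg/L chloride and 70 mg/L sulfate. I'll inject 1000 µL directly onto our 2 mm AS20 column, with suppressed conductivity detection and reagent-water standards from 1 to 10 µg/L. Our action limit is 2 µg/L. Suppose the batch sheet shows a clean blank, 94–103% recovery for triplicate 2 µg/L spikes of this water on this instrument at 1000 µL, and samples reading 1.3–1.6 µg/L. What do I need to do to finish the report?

My first thought is that these are large injections of tap water at a low concentration. That is when the sample matrix can make perchlorate read low against reagent-water standards. On this column, at 700–1000 µL, the loss near 1 µg/L can be 30–50%, and it shrinks at higher concentrations or smaller volumes. A reading just under a limit can then be a false pass, however neat the calibration looks.

Labs differ in how much they lose, so the deciding evidence is a lab's own spike recovery. That figure is 100 × (spiked response − unspiked response) / response of an equal reagent-water standard, and 85–115% means the method can stay as it is.

I already have it on the batch sheet. The spikes are in this water, on this instrument, at my injection volume and at the action limit itself. All three fall inside the window. That answers the question, so the job is the ordinary one.

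1. I'll keep the 1000 µL injection and the existing instrument settings, since those are the conditions the recovery describes.
2. I'll fit peak area against concentration for the reagent-water standards, as we always do.
3. I'll convert each sample's area with that line, using concentration = (area − intercept) / slope. I won't divide by recovery, because an acceptable recovery calls for no correction.
4. I'll compare each result with 2 µg/L. Both the limit and the readings lie inside the calibrated range of 1–10 µg/L.
5. I'll copy the blank result, the injection volume and the existing recoveries into the report's quality control section.

There is no reason to add cartridges, change the loop or run more spikes. I'll report the values of 1.3–1.6 µg/L as measured and state that this quarter's samples are below the action limit.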